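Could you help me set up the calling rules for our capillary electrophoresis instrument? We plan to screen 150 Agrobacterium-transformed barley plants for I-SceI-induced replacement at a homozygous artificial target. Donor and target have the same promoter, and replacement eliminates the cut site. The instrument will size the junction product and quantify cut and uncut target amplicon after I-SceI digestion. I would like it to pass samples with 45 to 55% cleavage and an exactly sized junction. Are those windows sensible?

The promoter common to your donor and target is what catches my eye. In this barley system, recombined donor can sit elsewhere in the genome and yield a perfect junction, even with no nuclease present. Other half-cut plants never transmit their junction. Most or all of the plants passing your windows would disappoint you, however precisely the peaks were measured.

Rewrite the rules as follows.

1. Accept a run only if the starting-line amplicon is fully cleaved.
2. Bin samples at roughly 0, 50, 75 or 100% cut. Give top rank to those with little or no cleavage and a junction peak. Expect resistance in something like fifteen of your plants.
3. Flag oversized junctions for review. They can be donor inserted into donor or real replacement with a flawed join, so keeping them is an option if that flaw is acceptable.
4. Self the selected plants, as resistance is no guarantee. Among about twelve offspring each, seek ones lacking the original allele and giving only donor-derived product.
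5. Examine both ends by blotting and long-range PCR, because inherited events can be rearranged.

Drop the 45 to 55% pass window and advance the low-cleavage plants first.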